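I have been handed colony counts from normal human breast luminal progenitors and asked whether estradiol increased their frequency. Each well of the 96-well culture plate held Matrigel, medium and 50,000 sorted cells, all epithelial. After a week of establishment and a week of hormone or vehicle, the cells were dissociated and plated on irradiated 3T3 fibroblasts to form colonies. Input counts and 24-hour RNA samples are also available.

Fibroblasts obscure estradiol's effect when they share the treatment gel and lift baseline progenitor frequency. These cells were treated alone, at high density, and met fibroblasts only during the readout. I can proceed normally, dividing colonies by epithelial cells plated and comparing estradiol with vehicle.

Since outcomes vary among labs, I will check vehicle against input. I will also assay PGR, GREB1, H19 and ESR1 together, adding treatment day seven if material exists. I expect PGR to rise, but will not dismiss cultures solely for flat PGR and TFF1.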